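Dear colleague,

Organisms bring their recent lives into an experiment, however uniform we make the test itself.

Mice that watch others receive a tone and a shock learn that fear more readily afterwards. Yet C57BL/6J observers housed alone from the day before tend to freeze less than those kept with cagemates, under identical training. The reason is unknown.

Winter cereals can be ranked for hardiness by the fluorescence of frozen and thawed leaves. Late-winter leaves predict survival better than freshly hardened ones, possibly because their photosynthetic membranes must first experience natural frosts. In both cases, something that precedes the protocol shapes its answer.

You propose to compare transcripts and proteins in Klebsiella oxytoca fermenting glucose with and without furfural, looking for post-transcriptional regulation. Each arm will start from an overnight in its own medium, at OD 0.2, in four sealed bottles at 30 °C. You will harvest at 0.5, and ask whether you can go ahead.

Your equivalent of the cage or the winter field is the overnight, which contributes 40% of the harvest. You will be comparing minutes-old transcripts with proteins partly made yesterday. In fermenting E. coli, untreated overnights can induce aldehyde detoxification genes more strongly than treated ones, probably because they accumulate acetaldehyde while the treated cells destroy their additive. If your organism does likewise, inherited enzyme in the control could flatten the protein ratio, and you would report regulation that isn't there.

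For Klebsiella this is only a suspicion, but neither your matched media nor a lack of familiar stationary-phase genes would dismiss it. With mice and leaves we preserve a useful history, whereas you need to dilute one away. Please first measure the detoxification proteins in each overnight separately. Then compare your planned harvest with one from precultures kept exponential for about eight doublings. If carryover is responsible, the control inoculum should be rich in those proteins, and their ratios should approach the mRNA ratios after the longer growth.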